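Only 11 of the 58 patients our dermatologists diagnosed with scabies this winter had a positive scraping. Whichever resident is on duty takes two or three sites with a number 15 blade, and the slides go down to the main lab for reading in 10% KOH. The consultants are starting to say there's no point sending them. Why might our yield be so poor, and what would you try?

My best bet is where the residents scrape. Ordinary scabies involves only about 10 to 15 mites, and most itchy papules contain none, so two or three untargeted sites will usually miss. Your 19% is low, but scraping misses many cases even in good hands.

I would train one or two people to find intact burrows on finger webs, wrists and feet by dermoscopy, aiming for the dark triangle at the leading end. Have them sample four to six lesions before treatment, with mineral oil on the blade, scraping firmly enough to lift the burrow roof. Without a dermatoscope, rub ink over the skin and wipe with alcohol to reveal tracks.

Next I would suspect the mount and the journey. Dry scrapings get lost, KOH can dissolve faecal pellets, and waiting slides crystallise. Mount in oil and read in clinic, keeping KOH for thick crusts.

Also ask what the lab counts as positive. Blades cut mites apart and hatched eggs leave split shells, so a slide may hold only pieces that pass for debris. Ask for a full coverslip scan at 100x, with mite fragments and eggshell fragments each checked against reference images and recorded separately. Doubtful scraps need a second reader.

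To separate these, take both routine and targeted scrapes from the next 15 to 20 patients, and have an experienced reader recheck the lab's negatives, including for fragments. Extra positives from targeting implicate sampling, while those on rereading implicate reading.

If yield stays poor, rely on dermoscopy and reserve scraping for doubtful or crusted cases. A negative should never delay treating convincing scabies.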